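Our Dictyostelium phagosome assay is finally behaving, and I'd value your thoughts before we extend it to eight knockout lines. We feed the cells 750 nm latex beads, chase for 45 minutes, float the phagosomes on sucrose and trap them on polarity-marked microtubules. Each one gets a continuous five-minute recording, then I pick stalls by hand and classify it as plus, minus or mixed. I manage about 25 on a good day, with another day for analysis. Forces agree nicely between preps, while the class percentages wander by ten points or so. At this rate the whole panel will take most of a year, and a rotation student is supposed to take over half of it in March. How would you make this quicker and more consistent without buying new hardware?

Shorten the recordings and automate the scoring. Your wander is expected sampling error (about ten points with 25 phagosomes), so consistency needs larger counts.

1. Truncate existing traces to 60, 90 and 120 seconds and take the shortest that preserves the classes, watching mixed especially. If slow switching rules that out, classify from videos of many untrapped phagosomes, validated against wild type.

2. One placement may sample only motors facing the microtubule. Lift 20 one-way phagosomes, let each tumble with the trap off, and retest. If many reverse, use several short placements each, or report direction per placement.

3. Script stall picking with fixed force, velocity and duration thresholds, checked against your hand picks.

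4. Collect about 100 phagosomes per line over three preps, blinded, with wild type interleaved. That resolves differences of roughly 20 points, so follow up borderline lines.

Before March, freeze the protocol and have the student measure one prep alongside you, since choosing which phagosome to trap remains subjective.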